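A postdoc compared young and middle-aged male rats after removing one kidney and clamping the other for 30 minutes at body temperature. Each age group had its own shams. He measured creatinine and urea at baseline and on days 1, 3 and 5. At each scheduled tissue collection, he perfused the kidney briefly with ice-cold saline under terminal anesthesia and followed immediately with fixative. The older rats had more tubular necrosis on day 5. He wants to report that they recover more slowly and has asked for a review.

Check first when the saline entered the kidney. Here it came at tissue collection, directly before fixation, so he can go ahead with the ordinary age comparison.

Timing matters because a kidney flushed with cold saline, held ischemic and then reperfused can fare worse than one simply clamped warm. Even half an hour can leave necrosis through day 5, when an unflushed kidney has largely healed. Saline is about as harmful at 15 °C as at 4 °C, whereas a preservation solution does less damage, especially at 4 °C. His kidneys, however, held blood throughout the clamp. A terminal rinse cannot change blood samples already drawn or produce days of tubular necrosis.

The rest of the review is routine.

1. Confirm that clamp time and body temperature were matched between ages, since both affect severity.
2. Verify that shams stayed normal for their age and that young clamped rats were improving by day 3, as expected after this mild insult.
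3. Have the slides scored blind, with the same rinse and fixation for every group.
4. Compare the creatinine and urea time courses with two-sided tests, accounting for repeated samples. Use days 3 and 5, alongside histology, to distinguish slower recovery from a higher initial peak.
5. Report confidence intervals. For a confirmatory experiment, use about 16(s/d)² + 1 rats per group, plus losses, where d is the difference to detect and s is its outcome's standard deviation. This gives 80% power at α = 0.05.

If these checks hold, his conclusion stands and the harvest procedure can stay. Evidence for harm from a flush before ischemia is limited and differs between laboratories. Anyone adding that step should test it locally against preservation solution and clamping alone, but his present experiment needs no such groups.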